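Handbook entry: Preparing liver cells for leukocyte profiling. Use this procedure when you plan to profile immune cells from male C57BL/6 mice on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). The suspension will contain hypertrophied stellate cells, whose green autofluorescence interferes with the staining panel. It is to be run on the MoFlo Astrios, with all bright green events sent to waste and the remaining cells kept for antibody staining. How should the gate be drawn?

An ordinary fluorescence gate is enough. Side scatter needs special care when hypertrophied stellate cells are the product, because the most granular green events mostly come out opaque, without discrete droplets. Here every bright green event is discarded, so its condition has no bearing on the cells you keep.

1. Dissociate and sort on the same day, because delay costs viable cells.
2. Exclude debris and gate singlets, so that a leukocyte stuck to a stellate cell is not treated as one event.
3. Display green fluorescence with 488 nm excitation and a 513/26 filter, and place the boundary below the bright population. Intact and opaque stellate cells are both bright green, so this one boundary removes both.
4. Apply that boundary across the full side-scatter range, since bright cells at any height would interfere with the panel.
5. Rerun a little of the collected fraction to confirm depletion, and count viable cells as you would before any stain.

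Once the bright population is gone, proceed to staining with no further division by scatter.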